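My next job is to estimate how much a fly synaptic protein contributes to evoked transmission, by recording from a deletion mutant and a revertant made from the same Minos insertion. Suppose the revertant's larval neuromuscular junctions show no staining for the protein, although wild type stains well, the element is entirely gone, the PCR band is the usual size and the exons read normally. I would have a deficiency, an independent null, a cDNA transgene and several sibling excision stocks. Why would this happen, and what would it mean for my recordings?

I should withdraw that line as my baseline and test it as a possible mutant. Minos excision lines can lack detectable protein with the element fully removed and no coding change. Recording against such a line could make an important protein look dispensable.

My DNA results wouldn't contradict the stain, because they cover only the amplicon and the exons. The actual cause is less clear. In the neurexin allele nrx[313], the only change identified is a tiny deletion in conserved intronic DNA roughly 3 kb from the insertion site, and the sequencing is thinly documented. It might remove a regulatory element, or an unseen rearrangement might be responsible. I can't assume either explanation for my gene.

First, I'll verify the antibody on animals lacking the gene and repeat the stain on homozygotes, with wild type and the null processed alongside.

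Second, if the loss repeats, I'll cross the line to the deficiency and to the independent null, scoring staining and transmission. This is the test that matters most. If the line complements, I'll look for a background mutation or a fault in my staining. If it doesn't, I have an allele to keep, and I'll test whether the cDNA rescues it. That would identify the gene but leave the DNA lesion unknown. Nor could I call it a null from an empty stain, since a strong hypomorph can look the same.

Third, I'll stain every sibling stock. I need a replacement control, and there may be other alleles among them.

Fourth, I'll sequence the gene region, introns and all, next to wild type and a phenotypically normal sibling. I'll check whether noncoding changes fall in conserved DNA and look for rearrangements. A confirmed allele stays even if nothing suspicious appears.

The recordings needn't wait for an explanation. I'll start them as soon as I have a sibling with normal sequence, protein and phenotype to compare with the deletion.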